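Add a polymer to DNA stained with ethidium, watch the glow fade, and you might put the whole decline down to dye being squeezed out. You could be overestimating. Certain polymers darken ethidium in a tube containing no DNA at all.

Now picture cells fed fluorescent droplets, with or without curcumin inside. A weaker glow suggests that fewer loaded droplets got in. But with the dye DiD, those droplets are fainter to begin with, and we don't know why. Twice, then, the thing being tested has tampered with the indicator.

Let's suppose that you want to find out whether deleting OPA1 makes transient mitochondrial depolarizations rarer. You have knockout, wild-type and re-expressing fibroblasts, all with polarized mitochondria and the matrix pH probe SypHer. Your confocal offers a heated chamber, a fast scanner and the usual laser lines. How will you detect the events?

SypHer flashes are tempting, but they are one step removed from voltage, and losing that step would look just like losing the events. The deletion is your polymer or your curcumin, although here the probe may work perfectly while the pH response fails. Knockout cells can go nearly flashless and depolarize as often as ever. You would answer yes when the truth was no. Other groups have had mixed results, so establish what your cells do.

No blank can supply those missing events. Put 20 nM TMRM on all three lines, and image it concurrently with SypHer, at least once each second, at 37°C. Search TMRM for sharp falls that recover. At each, ask whether SypHer climbs with the same onset. Then give me two numbers per line: depolarizations per minute, and the percentage with a flash.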